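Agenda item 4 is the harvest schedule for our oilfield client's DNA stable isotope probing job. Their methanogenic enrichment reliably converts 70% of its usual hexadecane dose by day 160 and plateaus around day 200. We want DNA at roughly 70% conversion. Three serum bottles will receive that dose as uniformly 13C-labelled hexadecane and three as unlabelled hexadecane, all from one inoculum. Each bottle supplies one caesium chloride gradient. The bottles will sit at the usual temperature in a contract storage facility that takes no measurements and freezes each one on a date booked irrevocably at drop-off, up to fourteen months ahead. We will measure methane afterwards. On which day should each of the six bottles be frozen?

The obvious booking is day 160 for everything, but that figure was established with ordinary hexadecane. It applies directly to the three controls. Applying it to the labelled bottles assumes that a different substrate preparation behaves identically, and nobody will be watching or able to move a date if it does not.

Inoculum, dose and temperature are matched, so none of them predicts a difference. The extra mass of the labelled compound shifts the molar dose by only about 7% if it is weighed out. Carbon kinetic isotope effects are generally a few percent, which alone would suggest a delay of days. The less predictable issue is that uniformly labelled hexadecane is a separate synthetic product, with its own trace impurities, being fed to a slow syntrophic community. A longer lag could shift the curve by weeks. That is unproven here, but there is much more reason to expect a delay than an acceleration.

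The consequences are uneven. If all three labelled bottles are frozen early, there may be too little heavy DNA to resolve, and measuring methane afterwards merely documents the failure. A late bottle suffers more cross-feeding but still contains labelled DNA. Staggering sacrifices triplication at the target, which is a real loss, yet it makes at least one useful gradient much more likely.

The spacing should follow the culture. It moves from 70% to its plateau in about forty days, so gaps of roughly that size are sensible, whereas using the full fourteen months would invite prolonged biomass turnover. Controls should match on conversion, and their timing is already known.

Freeze all three unlabelled bottles on day 160, and the labelled bottles on days 160, 200 and 250. Use the methane results to take the labelled bottle nearest 70% as the primary comparison. I am confident of the control date. Slower labelled conversion is only a risk, but with irrevocable bookings it justifies the lost replication.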